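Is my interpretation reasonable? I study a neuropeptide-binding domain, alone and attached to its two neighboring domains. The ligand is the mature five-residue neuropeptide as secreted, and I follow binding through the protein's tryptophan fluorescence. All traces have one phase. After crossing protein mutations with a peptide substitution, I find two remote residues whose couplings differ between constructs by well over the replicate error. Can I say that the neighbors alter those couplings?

Yes, you can. Such a claim becomes risky when a minimal labeled fragment stands in for a longer partner. In that case, distal couplings can vanish once native flanking residues are restored, despite similar affinity or agreement between ligand positions, and a longer peptide must be tested first. Your five residues are the entire natural ligand, and your signal requires no attached dye. There is no missing flank to restore, so proceed with the ordinary analysis.

Get each dissociation constant from koff/kon. For each construct, multiply the two single-mutant constants, divide by the product of the wild-type and double-mutant constants, and take RT times the natural logarithm. Tell readers that a negative result means the mutations jointly impair binding more than additively.

Then subtract the isolated value from the three-domain value and give the propagated uncertainty from your replicate cycles. With careful kinetics, differences comfortably above 0.2–0.3 kcal/mol are credible. You can conclude that the neighboring domains change how those two residues couple to the substituted position in the neuropeptide complex.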